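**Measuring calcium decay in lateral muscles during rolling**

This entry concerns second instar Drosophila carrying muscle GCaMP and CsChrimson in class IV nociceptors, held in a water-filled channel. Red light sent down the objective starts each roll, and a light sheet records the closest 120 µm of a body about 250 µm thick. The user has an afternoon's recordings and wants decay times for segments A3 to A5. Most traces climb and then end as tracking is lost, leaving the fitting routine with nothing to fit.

**Likely cause.** The falling part of the signal probably occurred outside the imaged volume. Larvae roll toward nociceptive stimulation, so the illuminated muscles are heading into the C-bend in about eight rolls out of ten. They relax on the far side. Retuning the tracker cannot recover this, and the last tracked frame is not an offset, because muscles simply blur together in the bend.

**Remedy.**

1. Change how you obtain rolls, which is the main fix. Express the opsin in the downstream Goro command neurons, whose activation can show either phase. If you must keep the nociceptor line, record about six times as many rolls as the relaxing examples you require.
2. Use roughly 60 frames per second to follow a rotation of about 1.6 seconds.
3. Log turning direction and visible phase as separate entries, and give totals before rejecting files. Equal clockwise and counterclockwise counts do not establish equal phase coverage. Process each phase separately, fitting decays to relaxing views.
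4. Require shortening as well as brightening before marking activity. In several identifiable muscles, verify that tracked ΔF/F increases on approach to the bend.
5. Register rolls by phase = (t − t0)/T. Set t0 when the ventral midline of A4 is centered, and let T be the time it takes to come back to center.
6. Save the contracting movies for onset measurements, and use no others for that purpose.

**Verification.** Corresponding muscles in A3 to A5 should be recruited nearly at once. Recruitment should run from ventral to dorsal along one flank and from dorsal to ventral along the other, mirrored when the roll reverses. Record dark muscles as undetected in the phase viewed.

**Limits.** The expected proportion is based on one second instar preparation and should not be carried over to uniform lighting or interneuron activation. A light gradient across the nociceptors is the suspected mechanism. Stimulating from the opposite side should then favor relaxing views, unless the imaging laser dominates activation, but this is untested. Score a pilot batch before relying on it.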